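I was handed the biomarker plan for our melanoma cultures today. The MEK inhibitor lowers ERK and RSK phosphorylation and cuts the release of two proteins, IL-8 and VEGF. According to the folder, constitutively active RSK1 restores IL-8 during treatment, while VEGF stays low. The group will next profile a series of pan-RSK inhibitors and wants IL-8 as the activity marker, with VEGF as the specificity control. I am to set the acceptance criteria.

I cannot reject compounds for lowering VEGF until I know that VEGF is independent of RSK. Blocking MEK deprives several RSKs of their activating signal, and we put back only RSK1. If VEGF depends on RSK2, say, this control would eliminate our best compounds.

I will check which RSKs are expressed and inhibited. Assuming there are several, my priority is to silence them one at a time, confirm that the rest are intact, and measure both proteins per viable cell. If nothing changes, I will combine knockdowns.

Alongside that, I need two established, unrelated pan-RSK inhibitors tested alone. I will also deplete ERK1 and ERK2, the shared activators, with and without MEK inhibition, although ERK has many other targets.

If everything points to another RSK, VEGF becomes a probable activity marker, which I can check by expressing that isoform in active form during treatment. If VEGF holds steady under verified family-wide inhibition, it can serve as our control. Today's draft will say only that RSK1 was insufficient to restore it.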